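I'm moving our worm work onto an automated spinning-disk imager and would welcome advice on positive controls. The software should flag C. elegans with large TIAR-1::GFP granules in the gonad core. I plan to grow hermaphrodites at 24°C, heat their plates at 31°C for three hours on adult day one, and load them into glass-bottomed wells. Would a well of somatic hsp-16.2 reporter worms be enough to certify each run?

Most people would reach for that reporter first, but it can pass a run in which your assay has failed. Worms grown at 24°C induce it normally, yet fewer than a tenth form large core granules. Growth at 20°C gives about nine tenths.

Hatch and raise all the worms at 20°C, and stagger heating so that each set is imaged immediately. Include heated and unheated TIAR-1::GFP control wells, and exclude oocytes from the scored region. Accept a run only if most heated control cores contain large granules.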